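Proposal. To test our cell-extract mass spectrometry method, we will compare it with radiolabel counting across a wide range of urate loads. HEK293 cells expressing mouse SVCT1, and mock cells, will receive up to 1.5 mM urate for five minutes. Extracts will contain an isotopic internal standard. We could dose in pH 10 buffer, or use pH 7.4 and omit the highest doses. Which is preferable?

Review. Ion suppression is the familiar objection, and your internal standard answers it.

The choice appears to trade solubility against biological activity, but only one side of that trade is established. Losses inferred from ionisation and a presumed neutral optimum may never materialise.

If you reckoned that dianion formation and alkaline injury would leave 40% of the uptake, the higher doses would seem pointless, and you would validate a narrower range than you could have. Yet mouse SVCT1 moves urate about equally fast at either pH during five minutes. The cause is unknown, and modest differences remain possible.

Choose pH 10, subject to a comparison at 10 µM labelled urate. Use sodium-matched Krebs–Ringer, with 20 mM CAPS in the alkaline version, and subtract mock clearance separately for each. If the clearances agree and the cells are intact, dose up to 1.5 mM, expecting loading to level off as transport saturates. Don't lengthen the incubation to load more, since the tolerance isn't established for long exposures.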